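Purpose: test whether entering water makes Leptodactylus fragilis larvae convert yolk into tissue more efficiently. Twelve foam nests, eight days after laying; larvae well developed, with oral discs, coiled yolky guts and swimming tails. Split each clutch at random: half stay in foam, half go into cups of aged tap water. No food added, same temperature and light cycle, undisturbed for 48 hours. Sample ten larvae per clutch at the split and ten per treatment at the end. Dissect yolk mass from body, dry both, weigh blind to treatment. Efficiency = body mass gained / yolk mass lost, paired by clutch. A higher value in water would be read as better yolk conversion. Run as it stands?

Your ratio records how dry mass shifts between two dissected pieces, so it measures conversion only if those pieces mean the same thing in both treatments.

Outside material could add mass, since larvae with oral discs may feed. So you need to know whether they really fast for those 48 hours, and nothing in the plan tells you. A swimming larva can graze the cup walls and swallow microbes or nest debris that its siblings in foam may never reach. Whatever it assimilates is credited to yolk, and whatever remains in its gut is dried along with the yolk, making less seem to have been spent. You could get a higher value in water across all twelve clutches with conversion unchanged, and blind weighing would faithfully record it.

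It would be natural to expect aged tap water to offer nothing, and argument alone cannot settle that. Limited experimental evidence on these larvae suggests that, even with no food added, their guts can fill with brown matter and produce feces in two days. This is only a qualitative finding, and it does not establish that the material adds growth, but it makes fasting unsafe to assume.

Revise the design before running it. Sample both treatments at several matched times within the 48 hours, and open the bellies under a microscope, scoring yolk, foreign contents and feces separately. Calculate efficiency only over the period before foreign material appears. If the advantage emerges afterward, report greater growth in water, with yolk use and incidental feeding both possible causes.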